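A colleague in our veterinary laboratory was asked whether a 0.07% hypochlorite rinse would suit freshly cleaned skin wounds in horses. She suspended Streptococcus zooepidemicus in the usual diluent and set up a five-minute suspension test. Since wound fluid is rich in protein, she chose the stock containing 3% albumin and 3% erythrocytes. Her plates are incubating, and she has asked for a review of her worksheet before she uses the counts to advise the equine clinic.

Repeat the test with the streptococci suspended in peptone broth and only a little albumin added. Her choice sounds reasonable, but similar protein content does not mean similar chlorine demand. Erythrocytes may quench chlorine far more than exudate does, so she could understate killing by a couple of logs and reject a useful rinse. Simply switching to the clean load risks an error of several logs the other way, probably because it lacks exudate's reactive protein fragments.

The revised worksheet should read as follows.

1. Make the suspension in sterile broth containing 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride per litre, at pH 7.2. The usual diluent supplies only a twentieth as much peptone.
2. Combine 1 mL with 1 mL of 3 g/L bovine serum albumin, without red cells, and leave it for two minutes.
3. Add 8 mL of rinse, bringing peptone to 2 g/L and albumin to 0.3 g/L.
4. Neutralize and plate at 1, 5 and 15 minutes, and calculate log reductions against a water control. Her single time point could mistake slow killing for failure.
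5. Include both standard loads to show how sensitive the rinse is to its surroundings.

This recipe rests on limited evidence from human exudate, so its fit to horses and this organism needs checking. If possible, she should pool, centrifuge and sterile-filter fluid from acute equine wounds, noting any dilution during collection. It replaces the albumin volume for volume, with the bacteria in ordinary diluent.

Using conditions that leave countable survivors after some killing, she should plot each artificial-load reduction minus its exudate partner against their mean. She should report the mean difference, its confidence interval and the mean ± 1.96 standard deviations. Positive bias flatters the rinse, and a wide interval leaves agreement unresolved. Her advice should not extend to bleeding wounds, biofilms or undiluted exudate.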